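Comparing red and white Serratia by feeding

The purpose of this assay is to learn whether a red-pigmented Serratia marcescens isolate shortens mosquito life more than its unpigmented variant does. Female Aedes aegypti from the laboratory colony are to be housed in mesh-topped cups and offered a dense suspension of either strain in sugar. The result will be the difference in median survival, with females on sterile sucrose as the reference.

1. Set up six groups: red, white and sterile sucrose, each with and without a separate source of drinking water. On dense S. marcescens, these females live longer when water is available. Median survival can rise by a few days with a virulent strain and by almost two weeks with an attenuated one. Offering only the suspension therefore hides how much of a strain difference belongs to the setup.

2. Rear double the usual number of females and distribute one cohort at random among replicate cups. This keeps rearing history from being confused with treatment.

3. When the females are 5 to 7 days old, remove sugar and water for 24 hours so that they feed readily.

4. On days 0 and 2, offer each strain at an OD600 of 80 in 10% sucrose, and give controls sterile 10% sucrose. Keep the water filled in the cups assigned to it, since a dry wick erases the distinction between conditions.

5. At 24 to 48 hours, plate six guts per group on agar selective for the strains. Require at least four positives in each exposed group and none in controls. Passing shows that infection began, although it does not show that doses were equal or that infection lasts.

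6. Record deaths daily, and report the curves and the red versus white difference separately for each condition. The cups with water are not known to give the truer measure of virulence, and relying on them alone could lead you to declare a strain harmless prematurely.

7. Use this comparison to decide about later runs. The unequal benefit is known from a single isolate and its mutant, so you cannot predict which color will gain more, if either. If water alters neither survival nor the strain difference, use either setup for this pair at this dose. If it alters either one, keep all six groups.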